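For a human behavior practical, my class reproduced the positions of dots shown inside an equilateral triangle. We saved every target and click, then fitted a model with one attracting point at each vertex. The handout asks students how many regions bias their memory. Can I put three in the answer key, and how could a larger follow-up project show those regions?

Put "three were assumed, and there may be more." One per vertex is as much an assumption as one per quadrant in a square. Your model has no way to show an extra region along a side.

For the project, map the density through serial reproduction. Choose about 500 uniformly random starting locations. Flash each with the triangle for one second, and after another second have a student locate it on a randomly moved triangle. Relay that response to a student new to the chain, for approximately 20 links, adding links until the distribution holds steady. Small common biases will add up.

Blur the final coordinates with a Gaussian roughly 0.025 of image size wide. Have students describe the place, intensity and elongation of the patches, which should be graded and lie toward vertices and sides. They should retain peaks that survive split halves and altered blur, and check that nearby errors align more than chance predicts.

Award full marks only when a count comes with its viewing time and smoothing, since it depends on both.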